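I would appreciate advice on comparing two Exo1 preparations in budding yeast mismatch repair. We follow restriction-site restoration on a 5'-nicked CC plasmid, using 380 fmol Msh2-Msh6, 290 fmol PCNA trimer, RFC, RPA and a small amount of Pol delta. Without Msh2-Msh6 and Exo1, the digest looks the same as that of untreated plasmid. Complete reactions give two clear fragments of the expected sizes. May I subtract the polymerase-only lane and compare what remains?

Yes, that subtraction is sound here. It becomes misleading when there is enough Pol delta to restore the site by displacing the nicked strand. Msh2-Msh6 in slight excess over PCNA then suppresses the displacement, so the polymerase-only lane contains a signal that does not carry over to the complete reaction. Your polymerase-only digest matches untreated plasmid, which means your Pol delta makes no detectable displacement product. Msh2-Msh6 has nothing to remove, and any faint cutting in that lane belongs to the substrate.

Calculate the cut fraction in each lane by dividing the intensity of the two fragments by the total DNA intensity. Subtract the polymerase-only value from each complete reaction. Test both Exo1 preparations over the same dilution series, bracketing about 1 fmol, with one master mix and one incubation time. Compare them where yield still rises with dose, since a plateau can hide a difference, and repeat the series independently. Keep your routine single-protein omission controls to show that repair needs both Exo1 and Msh2-Msh6. You can leave the PCNA amount as it is.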